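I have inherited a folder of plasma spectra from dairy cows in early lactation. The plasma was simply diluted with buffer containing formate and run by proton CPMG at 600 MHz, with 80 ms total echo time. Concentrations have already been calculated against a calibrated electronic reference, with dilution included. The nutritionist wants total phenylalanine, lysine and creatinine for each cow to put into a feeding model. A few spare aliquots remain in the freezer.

I can't just forward that table. CPMG suppresses signal from metabolites bound to albumin, so lysine could read as little as half its true level. Fortunately, rapid binding also widens the remaining peak in step with the loss, which means the old files hold what I need.

First I'll run protein-free standards with formate, well shimmed and matched for buffer, temperature and apodization. Then I'll fit the full width at half height, in Hz, of one resolved line per compound in every spectrum. Formate doesn't bind, so its sample width minus its standard width gives me the shim term.

My excess width is the metabolite's sample width, minus its standard width, minus that shim term. I multiply the tabulated concentration by 0.9984 + 0.567 × excess width. An excess of 0.60 Hz would take 45 µM to about 60 µM. Each cow gets her own factors, and I won't add a T₂ correction, which would count the loss twice.

Our settings match these empirical coefficients, but I can't assume they hold for cattle. I'll check against methanol extracts of the spare aliquots and label the values as linewidth-corrected estimates.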